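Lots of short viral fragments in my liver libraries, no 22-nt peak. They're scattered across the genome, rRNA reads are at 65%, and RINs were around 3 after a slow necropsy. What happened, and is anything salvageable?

The RNA almost certainly degraded during the necropsy. Liver deteriorates quickly after death, and fragments of rRNA and viral RNA then fall into the size range captured by the library. That explains the low RINs, high rRNA fraction and scattered viral reads together. Some information is salvageable, but the missing 22-nt peak is inconclusive because a modest siRNA population could easily be buried.

What you can recover depends on what you have left.

- The existing reads can identify the virus and may give a consensus sequence. Remove rRNA and tRNA reads, then check whether host miRNAs still peak at 22 nt. If they do, plot viral lengths by strand and look for pairs with two-nucleotide 3′ overhangs. If the miRNAs are also smeared or scarce, abandon the siRNA analysis.

- Frozen tissue offers the best chance of a rescue, because Argonaute protects its bound RNAs. Try TraPR or Argonaute immunoprecipitation on native lysate from two samples, checking miRNA recovery before committing the rest. A positive result would be useful, although a negative would remain weak.

- Extracted RNA is suitable for RT-qPCR with amplicons of about 70–100 bases, or rRNA-depleted sequencing with little or no fragmentation. Compare only similarly degraded samples. It cannot be used for Argonaute purification, since the proteins are gone.

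I wouldn't pay for deeper sequencing of these libraries, as you would mostly get more breakdown products. If the question is whether the liver makes viral siRNAs, fresh material is the dependable route.

Next time, process one animal at a time and take the liver first, ideally within five minutes. Snap-freeze several 20–30 mg pieces in liquid nitrogen, keeping some for Argonaute purification. Homogenise the others directly in TRIzol without letting them thaw, and aim for a RIN of at least 7. If nitrogen isn't available, slices under 5 mm thick in ten volumes of RNAlater work well for total RNA. Having labelled tubes ready and a second person freezing samples removes much of the delay.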